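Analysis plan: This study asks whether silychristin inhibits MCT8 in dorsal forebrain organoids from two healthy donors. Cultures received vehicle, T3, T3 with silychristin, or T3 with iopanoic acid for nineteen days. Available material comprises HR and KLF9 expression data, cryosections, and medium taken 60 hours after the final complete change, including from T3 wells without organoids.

The primary outcome will be T3 depletion, defined as 1 − (T3 with organoids / T3 without organoids). Inhibition will require lower depletion than with T3 alone within each donor, without tissue loss. Decreased expression will not be required, because either inhibitor given chronically can increase T3-responsive transcripts.

We will then quantify 3,3′-T2 and 3′-T1. Alongside reduced depletion, an unaltered T2 / (T2 + T1) will suggest transport inhibition, and a markedly elevated share will suggest deiodinase inhibition. As this interpretation has limited validation, the iopanoic acid arm will serve to check it.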